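Evidence that a process has begun will exaggerate success if later stages can fail independently. Malaria researchers face this when they count parasite cysts in mosquito guts. In hot conditions, many of those infections never get to the salivary glands, so the glands themselves must be examined to learn how many insects become infectious.

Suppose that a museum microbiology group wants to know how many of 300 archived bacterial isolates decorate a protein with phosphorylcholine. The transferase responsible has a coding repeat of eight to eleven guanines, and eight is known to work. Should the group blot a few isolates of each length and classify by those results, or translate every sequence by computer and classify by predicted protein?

Translation checks just one stage and misses failures beyond it. A full-length protein is the counterpart of a gut cyst, and an attached phosphorylcholine that of arrival in the glands. The computer could therefore report too many producers.

Choose the blots. An eleven-base repeat reads through perfectly, but its one additional glycine silences detectable activity in one such enzyme, for reasons still unknown. Treat that length as undecided until several independent isolates have been tested. Use denatured samples, include active and frameshifted controls, and verify that the target protein is there before believing a blank lane.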